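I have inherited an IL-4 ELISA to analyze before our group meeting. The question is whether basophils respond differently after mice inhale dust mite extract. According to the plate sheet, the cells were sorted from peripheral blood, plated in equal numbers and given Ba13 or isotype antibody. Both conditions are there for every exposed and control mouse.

Ba13 makes me pause, because in unsorted lung digests it can fail to release IL-4, oncostatin M or LIF despite Cd200r3 expression. There I would stimulate FcεRIα with 1 µg/mL MAR-1 and sample at 3 hours, before LIF subsides. Labs disagree on this, so anyone working with lung should test the pair together.

But my cells came from blood and were never digested, and Ba13 is a recognized stimulus for blood basophils. I will check the standard curve, subtract each mouse's isotype value and compare the groups normally.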